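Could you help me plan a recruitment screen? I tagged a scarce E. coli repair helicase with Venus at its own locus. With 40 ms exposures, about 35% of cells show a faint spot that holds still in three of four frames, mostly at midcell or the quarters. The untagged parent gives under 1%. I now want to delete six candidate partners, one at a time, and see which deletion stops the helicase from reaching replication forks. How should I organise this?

Build a strain expressing Venus alone from the helicase's promoter, and measure its foci before making any deletions. Your untagged parent controls only for autofluorescence and noise. Free fluorescent protein can give apparently immobile spots in around 30% of cells, which could be nearly your whole signal. Every deletion might then look harmless, even one that removes the true recruiter. Results vary between labs, so check this on your microscope.

1. Remove the helicase coding sequence from the fusion, keeping its transcription and translation signals. Compare brightness and growth with the fusion strain.

2. Image tagged replisome subunits of known stoichiometry under identical settings. DnaX and HolD test whether you can see three or four copies, while HolA tests a single copy, which may vanish into background. Each promoter needs its own Venus-only control.

3. Image washed stationary-phase cells kept in salts, and confirm that they are not growing. Your replisome standards should fall to background. Avoid relying on temperature-sensitive mutants, because 42°C can itself reduce foci.

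4. Score stable and transient spots separately in independent experiments. If f is the fusion's stable-focus fraction and b is the Venus-only fraction, (f − b)/(1 − b) roughly estimates the fraction with specific foci, assuming the two kinds arise independently. A gap of a few points is within ordinary replicate variation.

5. Compare positions with chance, calculated as scoring-window length divided by nucleoid length. Midcell and quarter windows can cover most of the nucleoid, so free Venus lands there too.

6. Start the screen only if the growing fusion strain exceeds both the Venus-only and non-replicating controls. Then look for deletions that remove that excess. An excess that survives without replication could be nonspecific DNA binding or slow diffusion.

If there is no excess, report that binding was not detected at your calibrated limit, and choose another screening readout. Fewer copies, brief visits or binding at a minority of forks would remain possible.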